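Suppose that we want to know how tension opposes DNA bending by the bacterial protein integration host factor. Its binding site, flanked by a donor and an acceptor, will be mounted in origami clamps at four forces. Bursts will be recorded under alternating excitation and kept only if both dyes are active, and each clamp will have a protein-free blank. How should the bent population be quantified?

Bleached acceptors might seem the obvious hazard, but the burst selection removes those molecules. The harder problem is that the target is always attached to a support when it meets its partner. A blank shows what the support does alone. It is silent about signals that require support and partner together, and these are easily credited to the target.

Here the support is origami. With TATA-binding protein, origami samples show an unexplained population near E = 0.4–0.5 that free DNA lacks. For integration host factor this is only a suspicion, but such events, scored as bent, would make bending look too resistant to tension.

The solution therefore begins with the same labelled site as a free duplex, measured with and without protein under matched conditions. Assign the unbent and bent peaks there, and then examine the clamps, including one with its spring cut. If extra density is missing from the duplex but steady throughout the protein-containing origami series, give it a Gaussian of fixed area, chosen from normalised histograms with well-separated outer peaks. Calculate the bent fraction from the other two areas alone.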